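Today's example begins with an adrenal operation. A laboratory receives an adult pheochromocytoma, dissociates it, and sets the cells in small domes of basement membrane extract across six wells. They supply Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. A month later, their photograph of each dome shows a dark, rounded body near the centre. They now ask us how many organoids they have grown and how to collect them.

Pictures like these arise because cells move. In the first week, a few leave the gel, and by about the second, small organoids can appear outside it. Those remaining inside weave a web in the third week, which draws together in the fourth. So your dark body is probably a dense cluster, whose role is unknown, and the organoids may lie beyond the photograph.

What should you do? Tile the entire well at 4×, through the depth of the gel, at plating and every week. Record outside organoids, organoid-like structures inside, and dense clusters as three numbers. Use a fixed size cutoff, discount aggregates present at plating, and report organoids per viable cell seeded, leaving the clusters out.

Remember that your pipette also reaches beyond the dome. Feed from a clear patch and examine what you withdraw. When collecting, retain the medium and wash the floor before dissolving the gel. Tube the clusters separately, then scan for anything left behind.

This sequence rests on little evidence, and donors vary, so let your scans confirm it.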